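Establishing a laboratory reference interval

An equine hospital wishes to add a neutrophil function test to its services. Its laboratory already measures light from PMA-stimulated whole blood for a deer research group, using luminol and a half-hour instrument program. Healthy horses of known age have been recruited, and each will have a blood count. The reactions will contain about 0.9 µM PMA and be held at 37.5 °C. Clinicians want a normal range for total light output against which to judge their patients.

A reference interval for total output depends on where the recording ends. Deer blood peaks after roughly 10–15 minutes, whereas equine blood in this mixture takes about 50–60. The existing program would therefore omit most of the response, and a patient that merely responded slowly could be classed as deficient.

Set the instrument to collect at 5-minute intervals for 90 minutes or more. Within half an hour of venipuncture, combine 10 µl of heparinized blood, 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA. Include an unstimulated control and protect both tubes from light.

Because the expected timing is not well established in healthy horses, try several first. Lengthen the program until their curves clearly decline, then fix that duration for reference animals and patients alike.

Express readings per neutrophil and calculate the area by summing 5 × (earlier reading + later reading)/2 over successive intervals. Estimate the central 95% of healthy values, checking whether age, which appears to raise output, warrants separate limits.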